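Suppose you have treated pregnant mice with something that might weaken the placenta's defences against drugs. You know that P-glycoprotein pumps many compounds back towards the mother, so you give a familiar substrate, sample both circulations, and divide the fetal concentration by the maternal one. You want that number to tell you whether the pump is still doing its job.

Use a bulky, lipophilic substrate such as paclitaxel, and measure its protein binding. Mouse placental P-gp lies between two syncytial layers coupled by gap junctions. Narrow, poorly permeable drugs like digoxin apparently take that shortcut, so an excellent probe for brain or cultured cells hardly responds here. Infuse to steady state, measure free fractions by equilibrium dialysis, and multiply your plasma ratio by the fetal free fraction over the maternal one. The shortcut is still an inference, so check your probe with a knockout or an inhibitor.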